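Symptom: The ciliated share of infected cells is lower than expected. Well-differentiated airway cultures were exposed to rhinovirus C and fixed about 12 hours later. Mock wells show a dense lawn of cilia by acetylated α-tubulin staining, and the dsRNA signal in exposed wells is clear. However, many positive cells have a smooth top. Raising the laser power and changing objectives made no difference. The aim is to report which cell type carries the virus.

Likely cause: Many of those smooth cells may be ciliated cells altered by the virus. Their acetylated tubulin can redistribute away from the apical surface, leaving no tuft for any objective to resolve. Their nuclear FOXJ1 stays roughly stable at this stage, which makes it the better record of cell type. CDHR3 is no substitute because it falls during infection, and a tubulin blot can look normal throughout.

Remedy: Let FOXJ1 determine identity, and treat the state of the cilia as a separate outcome.

1. Label nuclei, dsRNA, FOXJ1 and acetylated α-tubulin together. Mouse J2 (IgG2a) at 1:1000 and mouse 2A5 (IgG1) at 1:200 detect dsRNA and FOXJ1, respectively, when paired with isotype-specific secondaries. Finish with a directly conjugated tubulin antibody.
2. Calibrate FOXJ1 positivity on tufted versus untufted cells in donor-matched mocks.
3. Acquire stacks from membrane to surface, spaced at 1 µm or finer.
4. Use side views to pair each dsRNA signal with the correct nucleus. Most signal is perinuclear, but expect a peripheral ring and an apically displaced nucleus in about a fifth of infected cells.
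5. Enter all FOXJ1-positive cells as ciliated. Enter FOXJ1-negative cells as non-ciliated unless they have an unmistakable tuft, in which case count them as ciliated and flag them. Keep untraceable cells on their own list.
6. Grade tubulin in each cell as apical, dispersed or absent.
7. For every donor, calculate ciliated infected cells ÷ all scorable infected cells. Repeat using tufts alone to see how much was being missed.

Confirmation: Published experience is inconsistent, and the evidence comes mainly from C15 at 12 hours in a few donors, so verify the cause locally. Find the proportion of FOXJ1-positive cells without tufts in infected cells, uninfected neighbors and mocks. An excess in the first group, particularly with dispersed tubulin, argues against simple immaturity. If tufted infected cells often lack FOXJ1, distrust its stability. Revalidate for later times or other viruses, and remember that neither count includes shed cells.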